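How much of something you find depends on how quickly it disappears, as well as how quickly it appears.

In maturing mouse cortex, sister astrocytes lying side by side look like recent divisions. But sisters separate ever more slowly with age, and some probably stall, so pairs are still plentiful after proliferation has nearly ceased.

In plant cells, the error is reversed. A tagged protein can carry RNA into peroxisomes effectively while hardly showing up there itself, possibly because the tag promotes its removal after entry. A working import route then looks broken.

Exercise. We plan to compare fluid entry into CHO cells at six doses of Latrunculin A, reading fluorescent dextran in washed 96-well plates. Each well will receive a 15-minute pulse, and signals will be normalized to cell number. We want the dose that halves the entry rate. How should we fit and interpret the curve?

Solution. Control cells may resemble the peroxisomes, losing much of what they receive, while treated cells may hold dye as the older cortex holds pairs. The curve could then be too flat and the drug appear too weak, whichever equation we fit.

This is unconfirmed for CHO cells, but established in fly S2R+ cells. There, about 40% of loaded dextran leaves within five minutes, and Latrunculin A's inhibition of exit masks its more than twofold inhibition of entry.

Collect the data for fitting with one-minute pulses at 1–2 mg/mL, handling few enough wells to time each accurately. Confirm that control uptake is approximately linear there. In other wells, preload without drug for two hours and measure early efflux at each dose. Fit the one-minute values, and report efflux as its own curve.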